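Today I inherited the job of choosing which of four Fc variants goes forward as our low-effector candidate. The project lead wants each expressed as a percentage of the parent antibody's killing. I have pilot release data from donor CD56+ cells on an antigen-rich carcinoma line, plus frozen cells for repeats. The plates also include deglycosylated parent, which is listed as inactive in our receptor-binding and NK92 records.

Everything depends on what I call zero. The deglycosylated parent looks convenient, but its records don't establish silence with primary cells, which are far more sensitive. It could behave as an antibody weakened roughly 200-fold and reach about 40% of parent lysis by 1 µg/ml. If I zeroed on it, an equally active variant would score as silent and we might advance it. Subtracting its top-dose value throughout would also turn low doses negative. I'll treat it as a fifth weakened antibody.

My plan is as follows.

1. I'll rest the CD56+ cells overnight, then use five per target for three hours.

2. Within each donor, every antibody gets the same tenfold series from 0.0001 to 1,000 ng/ml. I can drop low doses that the pilot shows are uninformative.

3. My baseline will be effectors plus targets without antibody. F(ab')2 or CD16-blockade wells will probe Fc dependence, and antibody-treated targets alone will reveal direct effects.

4. I'll calculate 100 × (sample − spontaneous release)/(maximum − spontaneous release), then subtract the donor's baseline lysis from every curve.

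5. I'll check that the parent has both plateaus and that the deglycosylated curve returns to baseline at low doses.

6. I'll fit four-parameter logistic curves and compare log EC50 differences and maximum lysis ratios within donors. For curves still rising, I'll give top-dose lysis relative to the parent and the concentration shift at equal lysis.

If the deglycosylated material kills, I need a purity check, since about 0.5% glycosylated antibody could account for such a shift. Many weak Fc contacts acting together might also explain it, though that is unproven.

My expected sizes come from trastuzumab on one target line, so our mutations need their own measurements. The recommendation will call a variant silent only at concentrations where it matches the antibody-free baseline.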